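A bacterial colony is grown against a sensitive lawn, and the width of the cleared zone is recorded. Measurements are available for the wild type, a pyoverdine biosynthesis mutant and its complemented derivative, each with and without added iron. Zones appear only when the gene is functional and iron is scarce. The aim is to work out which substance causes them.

A zone forms wherever the colony's products together prevent the lawn from growing. Write its width as Z = f(S, X), where S is the siderophore concentration and X represents any other inhibitors.

Deleting the gene sets S to zero. If X depends on the same machinery or on siderophore signalling, it falls too. Complementation restores both, and iron represses both. Every comparison is then roughly f(S, X) against f(0, 0), which looks the same whether S causes nearly all the inhibition or almost none. How commonly such coupling occurs is unknown, so the two must be separated for the strain at hand.

1. Measure f(S, 0), the crucial missing quantity. Bind pyoverdine from filtered supernatant to C18, wash with water, elute with 70% acetonitrile and remove the solvent. Check by HPLC for co-purifying metabolites. On the original lawn and agar, test doses spanning the producer's level, with iron-saturated and solvent controls.
2. Look for high S with low Z. Measure both in inactive mutants and several low-iron media, such as glucose minimal and casamino acids. Compare extracts on one agar, because medium can change f itself. Abundant siderophore without inhibition argues that S is insufficient.
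3. Search for X. Extract cells and supernatant from the active medium with ethyl acetate, retaining the aqueous phase, which holds pyoverdine. Run reversed-phase HPLC to 100% acetonitrile and hold there to recover very hydrophobic compounds. Assay every fraction, with the mutant processed in parallel.
4. Remove candidates for X by deleting other pathways, such as lipopeptide synthesis. A reduced but persistent zone suggests several contributors.

Name the siderophore if realistic doses reproduce Z and activity purifies with it. Loss of activity on iron loading then supports sequestration. The original measurements alone show a requirement for the gene and low iron, leaving the substance unidentified.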